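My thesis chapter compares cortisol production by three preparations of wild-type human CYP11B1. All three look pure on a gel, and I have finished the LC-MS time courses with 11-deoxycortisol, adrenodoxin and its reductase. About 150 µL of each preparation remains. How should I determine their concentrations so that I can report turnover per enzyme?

The natural first choice is CO difference spectroscopy with substrate present, but dithionite reduces only some of this enzyme, making turnover look too fast. Substitute 5 mM Cymal-5 for substrate in the measuring cuvette only. Add dithionite, record a baseline, then introduce CO. For each preparation, verify that the absolute spectrum peaks near 448 nm without 392 or 420 nm features. Then subtract the baseline and apply 91 mM⁻¹ cm⁻¹ to ΔA450 − ΔA490. Should conversion remain incomplete, read unreduced enzyme, fully shifted by 400 µM 11-deoxycorticosterone, using ε393 = 96 mM⁻¹ cm⁻¹.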